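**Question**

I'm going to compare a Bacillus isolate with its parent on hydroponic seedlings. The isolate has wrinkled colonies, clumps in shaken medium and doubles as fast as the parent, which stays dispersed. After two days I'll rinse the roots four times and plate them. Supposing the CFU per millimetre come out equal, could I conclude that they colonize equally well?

**Best answer**

You would be comparing only what survives a cleanup, and groups that lose unequal amounts can end up looking alike. In brain scanning, averaging head motion after deleting the worst frames can make a restless person seem ordinary.

Your rinses do the deleting. Clumping Bacillus can form thick root biofilms that shear away, so a tie could conceal a better colonizer.

Equal counts would show only equal rinse-resistant populations. Use two slow dips, adding none to clear clumps, and photograph spare roots before and after. Also shake colonized seedlings beside sterile ones in fresh medium for 48 hours, at least six pairs per strain, and plate the new roots. If your isolate visibly sheds biomass but spreads better, trust that over the tie.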